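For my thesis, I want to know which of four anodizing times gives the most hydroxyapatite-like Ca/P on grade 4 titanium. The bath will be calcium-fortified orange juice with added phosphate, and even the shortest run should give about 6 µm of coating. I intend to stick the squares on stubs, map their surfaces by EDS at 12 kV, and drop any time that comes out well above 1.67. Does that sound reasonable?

Don't drop any yet. Surface readings on such coatings can exceed cross-section readings by several tenths, so the square that looks too calcium-rich may be the mostly hydroxyapatite one.

After mapping, run thin-film X-ray diffraction, then cut and polish a square from each time. Scan three lines through each coating at 12 kV and work out atomic Ca/P within 2 µm of the surface. Why the views differ remains open, so show both in your thesis. Order the times by their section ratios, and go with diffraction on whether hydroxyapatite formed.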